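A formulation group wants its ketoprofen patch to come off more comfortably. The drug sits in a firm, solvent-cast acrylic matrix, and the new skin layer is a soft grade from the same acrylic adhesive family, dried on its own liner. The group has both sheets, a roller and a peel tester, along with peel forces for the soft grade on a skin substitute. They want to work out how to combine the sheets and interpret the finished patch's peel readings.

A peel reading measures the force along whichever path gives way most easily. The choice of assembly follows from making sure that path lies at the skin.

First, consider a strip of width b pulled with steady force F at angle θ. Peeling a length L takes work FL(1 − cos θ), provided the backing barely stretches.

Second, divide by the uncovered area, bL. The energy per area is G = (F/b)(1 − cos θ), which becomes F/b at 90 degrees.

Third, identify the competing paths. The patch can separate at the skin or at the joint between its adhesives. Assuming the layers themselves hold together and stay on the backing, clean removal requires G(joint) to exceed G(skin) comfortably.

Fourth, ask what determines G(joint). A separately cured silicone gel can fail this condition, probably because it lets go of acrylic about as readily as it lets go of skin. Such a gel should be spread as a liquid on the thoroughly dried matrix and heat-cured in place, so that it wets the surface before crosslinking.

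Fifth, apply that reasoning to these sheets. Both are pressure-sensitive acrylics from one family. They flow into close contact under pressure and ordinarily bond strongly to each other. There is no silicone gel at the joint and no platinum cure to manage, so ordinary lamination is the right choice.

Expose the two adhesive faces, roll them together from one edge, and leave the soft layer's outer liner in place. Cut strips of equal width and give them all the same resting time. Remove the liner, apply them to the skin substitute, and peel using the earlier dwell time, angle and speed.

Finally, inspect both surfaces. If the substitute is clean and the patch is intact, report F/b as the removal force per width. The joint has then outlasted the skin contact, as required.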